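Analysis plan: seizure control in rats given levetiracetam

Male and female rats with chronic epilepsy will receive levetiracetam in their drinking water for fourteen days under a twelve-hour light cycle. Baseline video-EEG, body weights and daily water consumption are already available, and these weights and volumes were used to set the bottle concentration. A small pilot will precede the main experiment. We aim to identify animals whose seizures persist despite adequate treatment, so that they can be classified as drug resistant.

Before classifying any rat, we will compare the drug's half-life with the daily period of low drinking. Levetiracetam's half-life in rats is roughly two to three hours, and rats drink mainly in darkness. Using 2.5 hours, the fraction remaining without intake, 0.5^(hours ÷ half-life), is about 19% after six hours and 4% after twelve. A rat could consume its whole target dose and still have afternoon seizures because little drug remains. Judging treatment by bottle weights would mislabel that animal as resistant.

The pilot will measure the actual decline, since daytime sipping may soften it. We will collect plasma from both sexes at the end of darkness and the end of the light phase, on days two and thirteen. The two sampling times will be reported separately, because averaging would obscure the low point. Adequate coverage will require evening values above a threshold set in advance.

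If evening values fall short, we will agree on pump delivery with the veterinarian and repeat the sampling. We will not rely on sweetener or a longer run-in, since neither carries a rapidly cleared drug through the day. Doubling the concentration would add only one half-life of coverage while doubling nighttime exposure. Rescue treatment for prolonged seizures will be arranged separately.

Tolerability will be analyzed by sex, because daytime underexposure does not exclude harm from nighttime levels. We will record weight and clinical condition and examine tissues at necropsy, including those of rats that appear well. Treated rats without epilepsy will show whether sedation or unsteadiness could be mistaken for the aftermath of a seizure.

Finally, seizure rates will be compared with baseline within each lighting phase, since seizures have their own daily rhythm. The protective concentration in this model is uncertain, and brain effects may outlast plasma levels. Rats with continuing seizures and low troughs will therefore be reported as unclassifiable.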